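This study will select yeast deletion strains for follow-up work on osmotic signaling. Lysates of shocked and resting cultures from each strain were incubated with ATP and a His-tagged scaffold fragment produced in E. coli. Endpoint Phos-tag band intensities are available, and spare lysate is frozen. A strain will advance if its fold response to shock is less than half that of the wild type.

The fragment came from bacteria, and no lane records its initial state. Host phosphorylation is possible even without a kinase domain. It would add to both terms of each ratio, pull responses toward one and potentially hide defective strains. Its prevalence is poorly documented, so selection will await these measurements.

1. We will examine the stock, with and without phosphatase, on Phos-tag and standard gels. A Phos-tag-specific band reduced by treatment will count as prior phosphorylation.
2. Affected stock will receive untagged alkaline phosphatase unless priming is required. It will then be repurified on Ni-NTA, dialyzed into phosphate-free, EDTA-free kinase buffer and reassessed.
3. Assays will be repeated from a single batch, with lysate-free and zero-minute controls. Each strain's paired samples will share a gel.
4. We will define f as shifted signal divided by total signal, and Δf as f(end) − f(zero).

The selection threshold will apply to Δf(shocked)/Δf(resting). Where the resting gain is near zero, we will flag the ratio as unstable and report both gains. Selection will not establish which enzyme acts on the fragment.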